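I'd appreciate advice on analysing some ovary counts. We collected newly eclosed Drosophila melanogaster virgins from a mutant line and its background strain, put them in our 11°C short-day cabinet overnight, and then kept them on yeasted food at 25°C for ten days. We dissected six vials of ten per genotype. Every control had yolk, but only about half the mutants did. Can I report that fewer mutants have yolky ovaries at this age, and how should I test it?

Your flies spent the ten days before dissection at 25°C, after just one night in the cold. Normal females should all have yolk after a warm week, and your controls did.

Sampling dates become troublesome when young females remain near 11°C on short days for weeks. Yolk then appears early, becomes rare around the third week and returns spontaneously, so strains have to be followed over time to find their deepest arrest. Your schedule contains no such prolonged exposure, and the ordinary endpoint comparison is appropriate.

Apply the same criterion to both genotypes, counting any chamber at stage 8 or later as yolk. Work out the positive fraction in each vial and plot all twelve values. Report the difference between genotype means, and test it by permuting genotype labels among whole vials, which copes with the controls all being at 100%.

You can then state that fewer mutants carried yolk after ten days at 25°C. Include the overnight chill in your methods.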